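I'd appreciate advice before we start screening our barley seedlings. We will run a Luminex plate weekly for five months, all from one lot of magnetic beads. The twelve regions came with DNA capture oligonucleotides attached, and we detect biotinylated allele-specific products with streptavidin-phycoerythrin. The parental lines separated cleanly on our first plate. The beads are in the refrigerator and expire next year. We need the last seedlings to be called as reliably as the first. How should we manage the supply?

Keep the beads refrigerated and protected from light, following the supplier's instructions. That is the right storage for your entire screen.

Months of drawing on one lot do become a concern when the beads carry protein antigens. Less stable proteins, notably biotinylated antigens held on avidin, can change at 4°C and send antibody signals upward or downward. For those beads I would freeze single-use aliquots at −80°C right after coupling. Yours carry DNA probes, which keep well in the cold, so there is no attached protein to deteriorate. Your biotin and streptavidin meet the beads only during the assay.

On each screening day, resuspend the stock thoroughly, remove what the plate needs with clean tips, and return the vials promptly. Include both parents, a known heterozygote and a no-template control. Check bead counts and background, then call genotypes from allele signal ratios as you normally would. If the clusters begin to merge, examine the amplification and hybridization conditions first. Your current arrangement needs no change.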